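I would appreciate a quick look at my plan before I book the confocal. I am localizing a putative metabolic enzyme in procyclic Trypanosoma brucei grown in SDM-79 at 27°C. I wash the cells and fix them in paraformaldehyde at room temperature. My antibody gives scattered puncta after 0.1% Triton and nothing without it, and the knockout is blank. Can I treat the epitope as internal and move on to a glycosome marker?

Yes, you can. Fixation temperature is a concern in bloodstream forms, where warm formaldehyde apparently cross-links the variant surface glycoprotein coat over shorter proteins and hides them from antibodies. Those cells need chilling before fixation at 0°C. Yours are procyclic and lack that coat, so there is no reason on those grounds to change your protocol. Staining that requires detergent supports an internal epitope, and the blank knockout supports specificity.

1. Wash, fix at room temperature and permeabilize as before.
2. Block, then stain with your antibody and one against glycosomal aldolase, raised in a different species.
3. Include singly stained samples to check bleed-through, a sample with secondary antibodies alone, and the knockout.
4. Keep one slide without Triton. Aldolase should be negative there if the membranes are intact.
5. Collect the channels sequentially as unsaturated z-stacks, and assess overlap in cells from independent cultures.

If the puncta consistently coincide with aldolase, you can report a glycosomal location. Otherwise, try markers for other internal compartments.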